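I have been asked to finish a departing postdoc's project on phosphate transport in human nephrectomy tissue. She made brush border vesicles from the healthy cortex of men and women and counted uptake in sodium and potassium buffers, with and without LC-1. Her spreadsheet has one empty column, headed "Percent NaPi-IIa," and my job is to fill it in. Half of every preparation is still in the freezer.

What does her inhibitor actually remove? LC-1 was published against NaPi-IIa, but it hits all three SLC34 members, so her counts give me the family total. Putting that under her heading would exaggerate NaPi-IIa by something like 20–40 percentage points, the amount that NaPi-IIb/c carries in human vesicles.

That means thawing the spare halves and bringing in BAY-767, which is selective for NaPi-IIa. After titrating each drug between 1 nM and 100 µM and looking for plateaus, I'll run vehicle, BAY-767 and LC-1 together. Each gets triplicates in both buffers, with 1% DMSO, for ten seconds at 25°C and pH 7.4.

Removing each potassium background leaves V, S and P, respectively. Her column then takes 100 × (V − S)/V. I'll add one for NaPi-IIb/c, 100 × (S − P)/V, and another for non-SLC34 uptake, 100 × P/V, and summarize by sex and age.

S should land between V and P, and neither drug should disturb the potassium background or sodium-driven leucine uptake. If the BAY-767 curve never levels off, I'll flag NaPi-IIa as possibly underestimated.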